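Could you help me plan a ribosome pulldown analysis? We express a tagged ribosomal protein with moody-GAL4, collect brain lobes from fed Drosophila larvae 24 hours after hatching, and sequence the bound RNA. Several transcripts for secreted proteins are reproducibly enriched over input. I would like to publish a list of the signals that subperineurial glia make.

Start by establishing whose ribosomes you collected. This driver probably also tags almost half of the neuropil glia in your lobes, and every replicate would share that mixture. The estimate is thinly supported, so measure it.

Express nuclear RFP under your collection conditions and co-stain for Repo. Assign glia throughout each lobe to subtypes anatomically, then score the fraction of each expressing RFP. If both populations are labeled, describe your list as coming from either or both. Before calling a transcript subperineurial, localize it in situ or repeat the pulldown with neuropil expression blocked.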